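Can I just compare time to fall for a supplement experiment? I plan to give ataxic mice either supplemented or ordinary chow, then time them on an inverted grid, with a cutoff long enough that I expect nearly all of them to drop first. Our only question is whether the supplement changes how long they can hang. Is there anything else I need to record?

A hasty write-up might turn "same hang time" into "same motor function," and that wouldn't follow. Ataxic woozy mice at 16 weeks hang about as long as healthy controls, yet pause more and release their hindlimbs far less, so judging their impairment takes blind scoring of those behaviors too.

You are asking only how long the mice can hang, though, and latency measures that directly however they move. Time them blind to diet, note any that reach the cutoff, compare latencies as planned, and state your conclusion in terms of hanging time.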